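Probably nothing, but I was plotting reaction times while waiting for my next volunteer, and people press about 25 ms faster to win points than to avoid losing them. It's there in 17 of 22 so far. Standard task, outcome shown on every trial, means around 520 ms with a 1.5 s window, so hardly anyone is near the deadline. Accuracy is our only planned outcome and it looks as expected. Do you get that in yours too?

I don't have data of my own, but yes, faster pressing to win than to avoid losing is a standard finding in this task, and 25 ms is an unremarkable size. It's usually read as the same Pavlovian influence you see in accuracy, with the prospect of reward invigorating action and the prospect of loss holding it back. Nothing here suggests a problem, so carry on as planned.

Keep saving the reaction times, and if you'd like a line in the paper, take each person's median for correct go-to-win and go-to-avoid trials once collection is finished. Report the paired difference with its confidence interval, labelled as exploratory.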